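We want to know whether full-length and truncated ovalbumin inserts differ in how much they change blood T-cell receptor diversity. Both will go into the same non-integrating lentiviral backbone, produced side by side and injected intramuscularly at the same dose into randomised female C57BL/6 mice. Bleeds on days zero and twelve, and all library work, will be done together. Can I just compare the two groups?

Blood receptor diversity falls about tenfold after a first lentiviral dose even without an insert, which misleads anyone who credits the whole fall to an antigen. You are asking only whether two inserts differ, and your groups share vector, production, dose and handling. That background is common to both, so no empty-vector arm is needed. Use equal RNA input, downsample to one depth, and calculate D = exp(−Σ p ln p) from clonotype frequencies p. Take log10(D_after/D_before) for each mouse and compare the two groups directly, as you proposed.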